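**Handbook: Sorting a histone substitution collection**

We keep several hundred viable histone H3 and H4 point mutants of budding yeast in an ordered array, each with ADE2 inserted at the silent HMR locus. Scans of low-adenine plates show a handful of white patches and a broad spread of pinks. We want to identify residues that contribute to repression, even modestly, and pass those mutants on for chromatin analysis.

1. Replicate every mutant four times onto medium without adenine, where growth reports ADE2 expression. Prepare a supplemented copy too, because histone substitutions can impair fitness.
2. Run unmutated, mildly defective and strongly defective controls alongside. Score once the first two differ, so that modest effects register.
3. Sort growth into four levels: strong, intermediate, barely increased and unchanged. Carry forward the upper two whatever their shade, and add nothing merely for being pink. Pigment serves well for severe defects, but for partial ones in fission yeast deletions, growth gives roughly four times the proportion of known silencing genes.
4. Test that preference in this collection, since its support is slim and comes from another species. For each level of growth and colour, divide established silencing-defective alleles by all alleles. Compare the readouts, and lower the cutoff until established alleles, including mild ones, stop turning up.
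5. Verify each substitution and measure native HMR transcripts, because a reporter phenotype alone does not establish lost silencing.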